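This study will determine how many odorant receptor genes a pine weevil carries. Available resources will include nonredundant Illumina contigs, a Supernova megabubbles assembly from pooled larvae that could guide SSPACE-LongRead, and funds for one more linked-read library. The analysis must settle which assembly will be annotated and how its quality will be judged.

We will sequence one adult and use a single pseudohap2 pseudo-haplotype as the reference. The pooled guide will be set aside because, in one weevil species, such scaffolding falsely duplicates most BUSCO genes even from clean contigs.

We will screen the reference for duplicated BUSCOs, half-depth regions and length exceeding that adult's k-mer genome size estimate. Evidence of retained allelic copies will trigger Purge Haplotigs. Screening will be repeated after purging and after any scaffolding. Receptors will be counted once duplication is low and length matches the estimate.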